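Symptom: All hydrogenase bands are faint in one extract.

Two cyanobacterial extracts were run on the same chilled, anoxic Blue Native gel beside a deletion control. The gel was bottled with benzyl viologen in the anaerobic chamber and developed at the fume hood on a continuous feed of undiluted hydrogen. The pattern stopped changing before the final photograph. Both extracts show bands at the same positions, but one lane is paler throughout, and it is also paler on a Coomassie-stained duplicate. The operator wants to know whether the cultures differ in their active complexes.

Likely cause: The pale lane received less protein. Correct the loading and repeat with the same staining procedure.

Reasoning: Weak or missing hydrogenase bands can result from staining in chamber atmosphere. Its few percent hydrogen gives only about 30 µM in solution, and complexes that need more for turnover or reactivation may never appear. That explanation does not fit here, because the gel developed under undiluted hydrogen, which provides about 0.8 mM, and was allowed to finish. The gas supply needs no change. The weak Coomassie lane points directly to an ordinary loading difference.

Remedy:

1. Clarify both extracts in the same way and measure their protein concentrations again. Use an assay compatible with the detergent and reductant present, with standards prepared in the same buffer.
2. Check whether the weaker sample precipitated, leaked from its well or remained at the top of the gel. Prepare it afresh if necessary.
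3. Load equal amounts in similar volumes. For a scarce enzyme, 200–400 µg of crude protein per lane is a reasonable range. Keep the deletion control, and add a half load of the stronger extract to show how dilution alone affects the pattern.
4. Run the gel cold and anoxic, and develop it as before with 1 mM benzyl viologen. Photograph through the bottle until no new bands emerge.
5. Confirm equal loading on a protein-stained duplicate before comparing activity.

Interpretation: Matching positions give no indication so far that the cultures contain different active forms. If the intensities also match after reloading, report that no difference was detected. If one lane remains weaker at equal load, confirm this with independent cultures and measure total activity in solution, because the gel stain is qualitative. Claim an assembly change only if a blot or mass spectrometry of lane slices shows that the subunits have shifted.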